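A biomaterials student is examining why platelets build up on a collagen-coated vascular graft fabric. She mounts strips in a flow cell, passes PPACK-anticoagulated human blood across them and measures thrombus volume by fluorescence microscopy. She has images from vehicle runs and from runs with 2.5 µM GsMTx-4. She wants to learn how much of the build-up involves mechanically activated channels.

At this concentration, GsMTx-4 also weakens calcium responses through ATP-gated P2X1 by about two fifths, and P2X1 promotes thrombus growth on collagen in whole blood.

Question 1. Why can her present images not settle the matter?

Answer. The treated runs may have lost both mechanical signalling and some ATP signalling. Assigning the whole reduction to the former risks overestimating it.

Question 2. What should she run and calculate?

Answer. Alongside her original conditions, she needs solvent-matched runs from the same donor with 1 µM NF449, which blocks P2X1, and with NF449 plus GsMTx-4. Calling these volumes N and NG, she calculates 100 × (1 − NG/N). This is the share of the P2X1-independent build-up that is sensitive to the peptide.

Question 3. What must hold for that reasoning to work?

Answer. P2X1 must be completely blocked, leaving none for GsMTx-4 to inhibit. She should show that NF449 prevents any calcium rise to 10 µM α,β-methylene ATP in washed platelets supplied with apyrase and external calcium, while platelets without the antagonist respond clearly.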